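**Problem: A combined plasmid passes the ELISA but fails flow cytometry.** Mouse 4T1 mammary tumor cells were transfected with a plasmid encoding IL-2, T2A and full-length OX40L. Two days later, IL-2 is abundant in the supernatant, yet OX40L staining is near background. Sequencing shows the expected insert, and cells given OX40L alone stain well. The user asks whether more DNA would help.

**Likely cause.** Suspect gene order before dose, since the IL-2 shows that DNA is getting in. A type II protein such as OX40L may barely reach the surface when translated after a secreted partner. The mechanism is unknown.

**Remedy.**

1. Move OX40L directly behind the Kozak sequence. Leave its signal anchor intact, delete its stop codon and do not add a leader.
2. Add T2A, followed by IL-2 with its native signal peptide and a stop codon. Accept the roughly twenty extra residues on OX40L. They may cost some potency, but a ligand missing from the surface is the larger loss.
3. Transfect the old construct, the new construct and a mixture of single-gene plasmids, matching total DNA mass.
4. Two days later, stain unpermeabilized cells and repeat the ELISA. Keep only a design that delivers both proteins.
5. Check activity with T cells, and blot for uncleaved fusion if it is poor.

**Confidence.** This advice extrapolates from 4-1BBL with IL-12, so your side-by-side transfection decides the matter. Rescue by a furin site is untested.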